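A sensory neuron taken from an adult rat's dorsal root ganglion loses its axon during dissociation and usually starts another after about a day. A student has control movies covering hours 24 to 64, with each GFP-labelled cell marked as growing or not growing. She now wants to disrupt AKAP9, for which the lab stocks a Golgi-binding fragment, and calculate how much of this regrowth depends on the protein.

Start from the two ways a cell can be marked as not growing. It can die before initiating, or it can live and fail to initiate. If d is the fraction that dies first and f is the failure rate among the rest, then

apparent failure = d + (1 − d) × f.

The student wants f, but the fragment raises d over long recordings, even when displacement looks excellent at 24 hours. Discarding dead cells does not solve this, because survivors may express too little fragment to be affected. She needs a perturbation that leaves survival at control levels.

It must also act in time. The Golgi recompacts over about a day and recruits AKAP9, then γ-tubulin, to nucleate microtubules. CRISPR knockout depends on protein turnover, yet when delivered before plating it lowers AKAP9 by 48 hours and blocks initiation through 64 hours. The procedure follows from this.

1. Nucleofect about one million fresh cells with membrane GFP and BFP-marked Cas9 targeting AKAP9. Use 0.5–1 µg per plasmid, at most 2 µg altogether, and change the medium after two hours.
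2. Include a non-targeting guide and preferably independent targeting guides. GFP-positive, BFP-negative neighbours give another comparison.
3. Stain parallel dishes for AKAP9 and GM130 at 48 hours, without assuming depletion at 24. Existing validation is sparse, so check each guide.
4. Confirm lost γ-tubulin recruitment by GM130/γ-tubulin proximity ligation. Use time-matched controls, because recruitment is transient.
5. Image every 10–20 minutes from 24 to 64 hours, with 20–50 ms exposures.
6. Score the first sustained axon blind. Per rat, calculate 1 − f as initiating neurons divided by viable, initially axonless neurons.
7. Report deaths and pre-existing axons separately, and verify that survival matches controls.

Knockout removes AKAP9 everywhere, so implicating the Golgi pool requires short fragment experiments at about 24–36 hours. The result concerns initiation and does not establish a role in elongation.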